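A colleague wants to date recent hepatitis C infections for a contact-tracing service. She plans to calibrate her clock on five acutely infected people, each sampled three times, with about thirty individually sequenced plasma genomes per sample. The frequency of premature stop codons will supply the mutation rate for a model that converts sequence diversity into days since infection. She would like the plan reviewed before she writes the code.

The usual calculation takes every stop as a fresh lethal mutation, which overcounts whenever copies share an origin. An inflated rate would make infections look too recent and could shift the tracing window. Acute hepatitis C can show one identical stop in several genomes over successive samples, and at this depth, with normal polymerase error, a single mutation is the likely source.

She should begin by screening for editing signatures, including G-to-A changes at tryptophan codons. Editing produces the same stop again and again, as APOBEC3 does in HIV-1 cellular DNA. Such sites need a separate rate, with copies combined only where there is evidence of common ancestry.

Elsewhere, she should score each distinct stop once per person, pooling the three samples, and divide by the stop-producing opportunities sequenced at those sites. That is a practical convention with no demonstrated gain in accuracy, and reverse transcription errors will probably still leave the clock fast.

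I recommend that she proceed with the merged calibration and print dates from the unmerged one alongside.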